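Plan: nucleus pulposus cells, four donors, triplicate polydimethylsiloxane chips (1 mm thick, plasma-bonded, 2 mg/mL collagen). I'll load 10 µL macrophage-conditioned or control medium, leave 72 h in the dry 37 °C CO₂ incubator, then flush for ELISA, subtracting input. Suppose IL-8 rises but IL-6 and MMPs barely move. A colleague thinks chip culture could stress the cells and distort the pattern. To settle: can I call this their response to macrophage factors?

I'll follow the medium first, since everything I measure depends on it. Silicone passes water vapour, and my incubator is dry. Through 1 mm, I roughly estimate a loss of 0.1 to 0.3 µL per square centimetre per hour. Over 72 hours, even half a square centimetre would lose about 4 to 10 µL of my 10 µL, and open ports would lose more. Losing just a fifth would raise osmolality by a quarter.

Chip culture itself is usually well tolerated, but here my colleague's worry has a concrete basis. Disc cells tolerate moderate hyperosmolality, yet this much drying would alter secretion or kill them. Control chips would dry too, but two badly stressed cultures cannot reveal the normal response.

Flushing then recovers an uncertain fraction of the protein from shrunken collagen. Conditioned medium already carries IL-8, so subtracting input concentration when volumes have changed could create a rise or hide one.

I therefore can't call this their response to macrophage factors, because the chips will probably be largely dried out. I'd repeat in a humidified chamber with medium reservoirs, confirm volume retention and viability, and subtract the amounts recovered from cell-free chips loaded with the same media.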